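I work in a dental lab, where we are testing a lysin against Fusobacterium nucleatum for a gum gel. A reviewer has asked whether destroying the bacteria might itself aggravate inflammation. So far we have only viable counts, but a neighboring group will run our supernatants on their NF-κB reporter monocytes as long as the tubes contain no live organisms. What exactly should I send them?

Send unfiltered supernatant as the test sample, plus a 0.22 µm filtrate of that batch labeled for comparison. Filtrate alone could falsely reassure your reviewer, since membranes can remove the whole signal, conceivably by catching debris that lysin has bound together. To document sterility, culture 100 µL from each tube on agar after neutralizing the enzyme. Your organism needs several days of anaerobic incubation at 37°C. Increase the treatment until no colonies form. The effect may not extend to Fusobacterium, so have both tubes assayed together, and report the unfiltered value if filtering reduces it.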